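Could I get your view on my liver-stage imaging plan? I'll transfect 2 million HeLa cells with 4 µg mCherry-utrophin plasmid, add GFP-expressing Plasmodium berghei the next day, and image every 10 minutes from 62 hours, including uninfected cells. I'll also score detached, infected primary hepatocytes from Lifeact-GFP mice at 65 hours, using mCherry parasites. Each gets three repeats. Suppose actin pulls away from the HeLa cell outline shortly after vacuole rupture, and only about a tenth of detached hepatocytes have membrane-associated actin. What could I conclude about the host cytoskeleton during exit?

Let's follow one infected HeLa cell. For over two days it carries a growing parasite while expressing an actin probe. Then the vacuole ruptures, merozoites spill into its cytoplasm, and it rounds up and detaches. Could the probe or the imaging have made it sick first? We would expect that damage to appear in uninfected neighbours too, and at scattered times. To explain our result, it would have to coincide repeatedly with rupture, which is unlikely. The hepatocytes also give us a different probe and cell type, without transfection or prolonged illumination.

Now we follow a hepatocyte that detaches and floats until 65 hours. It may have waited a few hours, and it is already undergoing the death that accompanies parasite exit. Could floating or collection alone strip its cortex? Ordinary rounded cells usually retain a prominent actin cortex, so detachment is a poor explanation for its absence in nine tenths of them. Deterioration during the wait could inflate that fraction, so we should score promptly and confirm intact membranes by dye exclusion. But the movies show separation beginning shortly after rupture, before any long wait.

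We can reasonably conclude that cortical actin separates from the host plasma membrane during exit, shortly after vacuole rupture in HeLa cells, with a matching end state in primary hepatocytes. Our timing is good to about ten minutes. We would need perturbation experiments to say whether parasite enzymes or the host's death response cause the separation, and whether exit requires it.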